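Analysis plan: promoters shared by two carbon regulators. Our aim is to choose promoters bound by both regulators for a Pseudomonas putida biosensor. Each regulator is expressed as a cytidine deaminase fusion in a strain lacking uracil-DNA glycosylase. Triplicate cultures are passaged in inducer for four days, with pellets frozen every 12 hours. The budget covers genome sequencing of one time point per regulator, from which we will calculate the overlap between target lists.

Harvest times will be settled before any overlap is calculated. Although edits are inherited, their frequency can peak near 24 hours and then drop across targets, probably because edited cells grow more slowly. Final pellets could therefore make shared promoters look exclusive or unbound.

For each regulator, we will Sanger sequence several strong and weak known targets throughout the series, score each promoter's most edited base, and submit the pellets where editing peaks. Timing may differ between fusions, so each gets its own curve. Promoters without edits will be classed as unresolved.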